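A hasty reader, seeing weakened responses to single transmitter packets in transgenic fly muscle, would blame the transgene. Yet Gal4, the driver used to switch it on, can shrink those responses by itself, through an unknown mechanism. Only larvae carrying the driver alone provide a fair baseline.

Similarly, mouse blood progenitors multiply when given a signalling protein on lipid-protein nanodisks, but empty disks also raise their numbers, for reasons unknown. Comparing loaded disks with buffer awards the protein growth that its carrier supplied.

In both cases, the means of delivery has effects of its own, which a control without it assigns to the thing delivered.

**Worked case**

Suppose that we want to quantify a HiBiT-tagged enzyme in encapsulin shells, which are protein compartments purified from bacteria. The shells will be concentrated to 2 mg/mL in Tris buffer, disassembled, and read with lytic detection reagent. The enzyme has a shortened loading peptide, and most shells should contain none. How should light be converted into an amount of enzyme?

The shell corresponds to the driver or disk, and the tagged enzyme to the passenger. If plentiful shell protein produces any light, subtracting buffer alone will exaggerate loading. Here the concern is interference with the assay, so the control must share the sample's lysis and detection steps.

For encapsulins this is only a suspicion, but it has a precedent. Untagged MMLV/VSV-G virus-like particles give lytic HiBiT signal that neither buffer nor untransfected medium shows. A scarce tagged component must therefore be measured against matched untagged particles.

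Prepare about three independent batches with the untagged enzyme, and quantify shell protein on a stained gel. After subtracting buffer, calculate S = T − U × (Pt/Pu), where T and U are the tagged and untagged readings, and Pt and Pu their shell inputs. Apply the standard curve only if S exceeds three standard deviations of the untagged batches at that input.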